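Can an inhibitor hide the process it is meant to expose? Fucoidan blocks receptors through which immune cells swallow protein-coated particles. Yet high doses in serum-free culture can increase uptake of bare particles, for unknown reasons, and that boost can disguise the blockade.

Bafilomycin stops digestion in lysosomes, so proteins sent there should pile up. After long treatment, some collect in an earlier compartment instead, probably because their exit stalls, and delivery is underestimated. Each drug's second action obscures its first.

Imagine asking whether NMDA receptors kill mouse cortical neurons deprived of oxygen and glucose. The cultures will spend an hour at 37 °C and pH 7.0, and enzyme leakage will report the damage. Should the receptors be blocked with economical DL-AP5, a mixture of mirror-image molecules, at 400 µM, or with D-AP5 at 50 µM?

Again, a drug's net effect will be read as a single action. Cell damage corresponds to particle uptake, and the unwanted boost comes through ASIC1a, an acid-sensing channel. It could plausibly offset protection and make the receptors look innocent.

Choose D-AP5. Near pH 7.0, the mixture's L-form potentiates ASIC1a, just as the transmitter glutamate does. Purity isn't a complete cure, because even blockers without this action can raise glutamate around starved neurons and worsen ASIC-dependent death. Before interpreting any failure to protect, test vehicle and D-AP5, each with and without the channel inhibitor psalmotoxin-1 at 100 ng/mL.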